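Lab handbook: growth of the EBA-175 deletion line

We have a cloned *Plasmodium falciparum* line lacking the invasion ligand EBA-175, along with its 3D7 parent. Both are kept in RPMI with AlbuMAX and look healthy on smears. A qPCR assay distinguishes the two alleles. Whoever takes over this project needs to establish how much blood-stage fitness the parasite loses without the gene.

1. Divide one batch of base medium, adding 0.5% AlbuMAX II to half and 10% non-immune, blood-group-compatible human serum to the rest. This step matters most, because a ligand knockout that barely lags in AlbuMAX can suffer a cost many times larger in serum.
2. Grow each line alone in each medium for two cycles, so that the shock of switching is not scored as a cost.
3. Combine synchronized rings 1:1 in replicate wells of both media on the same day. Match erythrocytes and handling, and keep lots constant, so that only the supplement differs.
4. Sample at mixing and every cycle for seven cycles, since a weak competitor can disappear early.
5. Calibrate the qPCR on known DNA mixtures, then regress ln[p/(1−p)] on cycle number, where p is the knockout fraction. Omit unquantifiable points, which distort the fit. The cost is minus the slope.
6. Report both costs and test the cycle-by-medium interaction, because an average would conceal any difference.
7. Confirm with another clone, serum pool and erythrocyte donor. Evidence for supplement effects is narrow, and EBA-175 may behave differently.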